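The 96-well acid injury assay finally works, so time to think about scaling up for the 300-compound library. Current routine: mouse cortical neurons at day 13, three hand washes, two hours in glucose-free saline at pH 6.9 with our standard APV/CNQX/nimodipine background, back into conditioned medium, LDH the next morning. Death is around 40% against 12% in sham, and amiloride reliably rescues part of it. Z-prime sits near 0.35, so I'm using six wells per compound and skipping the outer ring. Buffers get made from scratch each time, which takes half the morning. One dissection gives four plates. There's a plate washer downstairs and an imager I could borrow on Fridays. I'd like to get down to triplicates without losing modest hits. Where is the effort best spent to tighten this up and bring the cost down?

Put the effort into the buffer first, then the washes. Acid-sensing channels respond steeply around pH 6.9, so small pH errors or leftover medium can change the injury.

- Make one screen-sized batch of concentrated salts, keeping calcium and magnesium separate, and freeze single-use blocker aliquots. Check the final pH at 37°C, and incubate bicarbonate-free saline outside the CO2 incubator. This also recovers most of your morning.
- Before aliquoting, settle on D-APV (50 µM final). The L-isomer in cheaper DL-APV can potentiate the acid-sensing channel ASIC1a at this pH, so some hits might merely counter your background. Its effect on death is uncertain, so if you switch, recheck your injury window and amiloride rescue on one plate.
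- Standardise the residual wash volume, since carryover adds glucose and bicarbonate. Compare hand washing with the washer on its gentlest setting, and switch only if scatter falls without raising sham death.
- Lyse the wells after sampling and express LDH as a fraction of each well's total to correct for plating differences.

Triplicates are already within reach. If your Z-prime compares injury with sham, it implies a standard deviation near three percentage points, so a 25% rescue (seven points) should usually show. Confirm that with a few dummy plates containing scattered, partially protective amiloride wells.

With 12 controls among 60 wells, triplicates need 19 plates, or five dissections instead of ten. Put replicates on different plates, normalise within each, and retest the top 10% in a fresh culture. Check that compounds don't shift the pH and that hits don't inhibit LDH itself.

Save the imager for confirming hits, since Friday access would dictate your dissection schedule.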